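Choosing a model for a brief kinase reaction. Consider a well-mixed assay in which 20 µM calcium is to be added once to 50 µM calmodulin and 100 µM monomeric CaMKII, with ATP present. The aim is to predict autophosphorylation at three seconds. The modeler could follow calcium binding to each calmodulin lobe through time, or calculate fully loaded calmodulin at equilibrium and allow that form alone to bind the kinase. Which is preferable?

Follow the lobes through time. The two approaches diverge widely at roughly 1–30 µM calcium, especially within five seconds, and disagreement extends to about 50 µM. The equilibrium shortcut can predict around 100 times more autophosphorylation, although that factor should not be assumed for every mixture. The difference belongs to the shortcut as a package, including its four-ion cooperativity and its omission of partly loaded complexes.

To build the kinetic model, allow each lobe zero, one or two ions, and write mass-action equations for the nine resulting states with and without bound kinase. Constrain the constants by microscopic reversibility and dissociation data, and conserve the added calcium over all species. Assign paired subunits a phosphorylation rate of about 1 per second with fully loaded calmodulin, reduced 10- to 20-fold with one loaded lobe. Check absolute predictions against measured phosphorylation.

Where computing cost matters, load each lobe's two ions in a single kinetic step. This four-state model stays within about twofold of the full one. Use one of these kinetic versions unless the shortcut, run as it would be in practice, agrees at three seconds.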